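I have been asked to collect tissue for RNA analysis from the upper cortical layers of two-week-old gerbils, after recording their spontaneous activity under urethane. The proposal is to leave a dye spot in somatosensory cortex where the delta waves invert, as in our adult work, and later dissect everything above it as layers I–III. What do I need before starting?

Every sample's identity would rest on that spot, so I need to know which layer it marks. In rat hindlimb cortex under urethane, the inversion is in II–III in adults, around 400 µm down, but in IV–V at two weeks, around 750–900 µm. Upper- and middle-layer excitatory currents add little to the pups' waves. Whether that reflects immature pathways or greater sensitivity to anaesthetic, my job is the same, as I will be using anaesthetised pups. If gerbils resemble rats, my “upper” samples would contain middle-layer cells.

I cannot assume the rat pup depths apply either, and shrinking the adult figure to suit a small brain could take me further from the inversion.

I will set aside three gerbils of the same age and dose. Each gets a dyed linear probe across the full cortical thickness and a neck reference. I will measure the pia-to-inversion distance, then locate it among the stained layers after allowing for shrinkage.

Dissection waits for those sections, and I will cut at the III/IV border they show.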